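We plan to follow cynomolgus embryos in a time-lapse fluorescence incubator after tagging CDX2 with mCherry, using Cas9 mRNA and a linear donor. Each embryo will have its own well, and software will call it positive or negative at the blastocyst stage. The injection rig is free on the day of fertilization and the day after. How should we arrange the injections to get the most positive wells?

Inject at the zygote stage, and include CasRx to knock down POLQ. Both choices follow from how a well becomes positive:

Positive wells = embryos injected × fraction surviving × fraction of survivors with the insert × fraction of those bright enough to call.

Injection stage could act on any of the three fractions, so choose it by their product. In cynomolgus embryos with this design, zygote injection gives the highest positive share, two-cell injection a much lower one, and four-cell injection the lowest, even with every blastomere injected. Borrowing the two-cell timing that wins in mice therefore costs wells. Which fraction falls is unsettled, but the choice is the same.

Next consider insertion. Homology-directed repair shares end resection with POLQ-dependent end joining, so the two draw on the same breaks. Transiently degrading POLQ RNA adds roughly 25 percentage points to the positive rate.

Book the rig for fertilization day. Add CasRx mRNA at 100 ng/µl and four POLQ guides at 50 ng/µl each, confirm two pronuclei six hours after sperm injection, and deliver 1–3 pl.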